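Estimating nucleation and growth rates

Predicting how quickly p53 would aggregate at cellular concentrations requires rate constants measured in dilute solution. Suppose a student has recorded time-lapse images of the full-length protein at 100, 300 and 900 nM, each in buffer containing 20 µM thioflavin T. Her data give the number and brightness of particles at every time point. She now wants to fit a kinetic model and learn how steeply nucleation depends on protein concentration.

Such curves arise because dye binds to aggregates as they develop, which makes the dye a potential participant in the reaction. ThT can suppress dilute p53 aggregation at just 10 µM. A model might therefore fit these curves well while describing an inhibited process, and no established correction factor recovers the undisturbed rates.

The student should record the series again, starting with 1 µM ThT throughout. This reveals individual particles without significant perturbation, and no molar excess is needed. Because the safe upper limit is unknown, she should first incubate her most dilute aggregating sample with 0, 0.5, 1, 5 and 10 µM dye. After bringing all five to one final dye concentration, she compares particle numbers, areas and intensities. The right choice is the smallest dose that allows live detection and reproduces the sample grown unstained.

She can then calibrate fluorescence by measuring the protein left in solution, using aggregated concentration = initial concentration − soluble concentration. Particles seen below the solubility limit may be soluble oligomers and should not be fitted with mature aggregates.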